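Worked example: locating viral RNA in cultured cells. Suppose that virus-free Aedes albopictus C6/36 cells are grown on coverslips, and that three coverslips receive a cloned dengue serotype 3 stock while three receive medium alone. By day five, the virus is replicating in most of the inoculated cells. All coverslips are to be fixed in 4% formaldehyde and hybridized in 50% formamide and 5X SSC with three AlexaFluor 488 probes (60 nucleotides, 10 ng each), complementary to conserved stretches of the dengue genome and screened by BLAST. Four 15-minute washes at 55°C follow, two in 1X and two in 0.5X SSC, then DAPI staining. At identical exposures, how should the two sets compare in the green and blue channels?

Let's imagine that we got the wrong answer while the medium-only coverslips looked perfectly clean. Those coverslips would reveal autofluorescence, sticky probe or binding to mosquito sequences, including the flavivirus-like fragments in the Aedes genome. What they cannot reveal is a failure to detect real viral RNA, because they are supposed to be dark anyway.

Working backwards, we first reach the washes. Could they strip the probes? A 60-base duplex of ordinary GC content melts at roughly 70 to 75°C in 0.5X SSC, so 55°C leaves a comfortable margin. We would need something like 15% mismatch to lose it, which is unlikely in conserved stretches. The probes are also complementary to the genome, so they target the abundant positive strand.

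One step earlier, we have access and brightness. No separate permeabilization is listed, and three probes put little dye on each RNA. That would matter if we were counting single molecules or seeking negative strands buried in replication vesicles. Here, though, we have a fixed monolayer whose membranes are made leaky by formaldehyde and 50% formamide, short probes, and roughly thousands of genomes or more per infected cell. We would have to miss nearly all of them to see nothing. A brief detergent or ethanol step could improve brightness, but a false negative is unlikely.

So we expect clear green cytoplasmic signal in most inoculated cells, often punctate or concentrated around the nucleus, and only faint background on the medium-only coverslips. In blue, both sets should show nuclei of similar brightness, since DAPI stains host DNA regardless of infection. Infection may cause some clumping or fusion, but the decisive difference will be in green.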